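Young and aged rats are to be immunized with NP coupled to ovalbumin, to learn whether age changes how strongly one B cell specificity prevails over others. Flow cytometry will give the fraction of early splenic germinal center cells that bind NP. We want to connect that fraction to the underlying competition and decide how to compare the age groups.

Consider a simple illustrative model. NP and OVA binders are recruited with strengths N and O, and hapten density raises N through avidity. Let an exponent s describe how sharply an advantage is rewarded. The population ratio is then R = (N/O)^s, and NP's share of the two is R/(1 + R).

With dense hapten, R is huge and that share sits near one. Increasing s changes almost nothing visible, so NP staining alone can miss an age effect.

Sensitivity returns when density is lowered until both populations are countable. Stain for both and calculate R in each rat. Since log R = s × log(N/O), a larger s raises R when NP leads and lowers it when OVA leads. Extra NP precursors would instead raise R in both cases. Two conjugates with opposite dominance therefore separate these explanations.

Try about 3 and 9 NP per OVA, avoiding 17 or more. These values come from limited mouse evidence, so locate the switch in young rats for each batch, then compare ages under both conjugates.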